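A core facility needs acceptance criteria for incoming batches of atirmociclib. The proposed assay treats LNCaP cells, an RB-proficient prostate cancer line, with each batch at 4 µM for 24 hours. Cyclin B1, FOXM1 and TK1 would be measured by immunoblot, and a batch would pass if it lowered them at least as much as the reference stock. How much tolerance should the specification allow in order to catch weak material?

Let R(c) be a marker's level relative to vehicle at concentration c. A batch with active fraction f, and otherwise inert contents, gives R(fc). The proposed rule passes it whenever R(fc) ≤ R(c). That excludes weak material only if R keeps falling as c rises.

For atirmociclib in these cells, several E2F-regulated proteins decline and then partly recover at 4 µM. An understrength batch can therefore land nearer the trough and outperform the reference. No tolerance repairs this ambiguity, so the curve must be mapped first.

Treat triplicates for 24 hours with vehicle and reference drug at 0.03, 0.1, 0.3, 1 and 4 µM. Split each sample between DNA staining and blots for the three markers plus phospho-RB. Include an RB-deficient line and the more selective AU2-94, with growth measured at matching doses. Plot R without constraining its direction.

Choose two or three concentrations on the descending limb, where markers fall and cells collect in G1. Derive tolerances from repeat reference runs there, and accept batches that match the reference at those concentrations.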